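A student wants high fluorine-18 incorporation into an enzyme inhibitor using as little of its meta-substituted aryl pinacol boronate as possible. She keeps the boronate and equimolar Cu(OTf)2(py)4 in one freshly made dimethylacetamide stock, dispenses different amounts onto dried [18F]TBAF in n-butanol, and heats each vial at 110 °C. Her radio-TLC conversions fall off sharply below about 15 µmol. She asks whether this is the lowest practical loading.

Each point is product counts divided by total counts, and it reflects how well copper brought fluoride and the aryl group together. Suppose, as has been proposed but not shown, that aryl transfer is easier once copper carries fluoride. Conversion could then be raised either by supplying more reagents or by forming that complex beforehand. Her shared stock tests only the first option, so its apparent minimum need not be the real one.

The second option dictates the procedure. She should stir the dried fluoride in 200 µL n-butanol with 7 µmol of copper complex in 100 µL dimethylacetamide for 5 minutes at room temperature. The boronate, 7 µmol in 300 µL dimethylacetamide, goes in afterward, followed by 10–15 minutes at 110 °C.

There is most room for gain at low loading, where conversion may nearly or fully double. That expectation rests on one compound, so she should replicate both orders. She can then find her minimum by lowering both reagents together, always keeping the initial stir.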